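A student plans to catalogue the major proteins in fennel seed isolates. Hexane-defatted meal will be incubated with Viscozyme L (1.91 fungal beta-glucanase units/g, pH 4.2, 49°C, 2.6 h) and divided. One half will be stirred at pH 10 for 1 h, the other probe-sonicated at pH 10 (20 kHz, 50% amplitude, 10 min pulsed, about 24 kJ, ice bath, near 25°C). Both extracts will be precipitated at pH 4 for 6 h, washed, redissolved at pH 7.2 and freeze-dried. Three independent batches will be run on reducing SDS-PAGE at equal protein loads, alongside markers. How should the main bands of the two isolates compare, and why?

Reducing SDS-PAGE separates polypeptides by size after disrupting noncovalent contacts and disulfide bonds. The main bands will therefore differ only if a treatment cleaves chains, links them irreversibly or extracts a substantially different set of proteins.

Cleavage during pretreatment deserves consideration first. At pH 4.2 and 49°C, chemical hydrolysis over 2.6 h is negligible. Viscozyme is mainly a carbohydrase mixture, although it may carry some protease activity, and seeds contain acid proteases of their own. To turn the catalogue into a list of fragments, these would have to cut a large share of the storage protein. That protein is compact and poorly soluble near this pH, so limited nicking is more likely than wholesale digestion. Because the meal is divided afterwards, any nicking would also be shared by both isolates. A lane of untreated meal would show whether it had occurred.

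Sonication is the other possible source of fragments. Although 24 kJ is enough to disrupt tissue, disperse aggregates and partly unfold proteins, individual polypeptides are too small for cavitation shear to break efficiently. Radical damage should affect only a small fraction in ten minutes, and cooling limits alkaline degradation.

Sonication may also release additional proteins and shift their proportions. However, both extracts come from the same meal and undergo the same selection by solubility at pH 10 and precipitation at pH 4. The abundant storage proteins should dominate both, and equal loading removes differences in total yield.

The two isolates should therefore show essentially the same main bands at the same positions, with at most modest differences in intensity. These should largely represent intact seed subunits, probably including 11S-type globulin chains at roughly 30–40 and 20–25 kDa, although firm identities require mass spectrometry. Sonication can change yield, folding and aggregation while leaving chain lengths essentially unchanged.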